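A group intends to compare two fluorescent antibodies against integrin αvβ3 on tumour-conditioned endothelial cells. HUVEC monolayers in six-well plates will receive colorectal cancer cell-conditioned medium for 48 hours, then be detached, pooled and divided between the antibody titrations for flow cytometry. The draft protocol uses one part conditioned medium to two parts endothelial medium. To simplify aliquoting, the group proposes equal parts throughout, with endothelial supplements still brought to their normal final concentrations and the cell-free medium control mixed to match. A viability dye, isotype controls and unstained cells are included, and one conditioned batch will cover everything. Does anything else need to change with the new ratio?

Factors secreted by the cancer cells will make up half of the culture medium instead of a third, a 1.5-fold increase in dose. Spent medium also carries lactate and less glucose, but half the mixture is still fresh, and the endothelial supplements remain at their normal concentrations. Growth factor dilution is therefore excluded, and severe nutrient depletion over 48 hours is unlikely. The matched cell-free control accounts for the altered proportions of basal media, while the single batch removes variation between collections.

On the monolayer, the stronger stimulus may shift surface αvβ3 expression or cause a few more cells to die. A shift would matter if results had to match earlier data at the old ratio, but equal parts will be used throughout, and the comparison is between antibodies. Cells that float off are removed with the medium, and dead cells that remain, which can bind antibody nonspecifically, are excluded by the viability dye.

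During detachment, the integrin could be cleaved, internalized or altered by cation removal. Those possibilities depend on the harvesting method, which the new ratio does not touch. Soluble ligands from the conditioned medium largely leave with the ordinary washes, so a modest increase gives little reason to expect new competition during staining.

The cells are then pooled before being divided. Any difference between wells in receptor density, activation or health is thereby distributed equally to both antibodies. If receptor abundance rises enough to move the amount of antibody needed for saturation, the titrations will reveal that as part of their normal purpose.

At the cytometer, the signal consists of specific binding, nonspecific binding and autofluorescence. The isotype and unstained samples reflect any change in the latter two, so the antibodies are still judged against the appropriate background on a common cell population.

The group can adopt equal parts as proposed, with no other alteration to the protocol.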